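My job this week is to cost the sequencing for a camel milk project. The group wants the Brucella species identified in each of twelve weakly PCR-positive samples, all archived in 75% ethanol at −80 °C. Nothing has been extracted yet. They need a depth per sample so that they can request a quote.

Most people would budget for total DNA and sequence deeply, assuming that ethanol leaves bacteria too leaky for selective host lysis. That would spend nearly all our money on camel reads. Depletion can still work after this storage, and it can lift the target's share tenfold or much more, so I should settle extraction before depth.

I will cost a pilot first. We will pellet 4 mL at 16,000 × g, drain it well, resuspend in 200 µL of PBS and finish HostZERO depletion before bead beating. Ethanol tolerance has little evidence behind it, so I want undepleted splits, negative milk and milk spiked before preservation. Kit blanks will reveal reagent DNA posing as enrichment, particularly of Pseudomonadaceae.

If confirmed Brucella reads per million rise well clear of background, I will budget from the depleted rate. Choosing the species by fewest SNPs per covered base takes around 1,000 reads, so depth in millions is 1,000 divided by that rate. A rate of 25 would mean ordering 40 million reads.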